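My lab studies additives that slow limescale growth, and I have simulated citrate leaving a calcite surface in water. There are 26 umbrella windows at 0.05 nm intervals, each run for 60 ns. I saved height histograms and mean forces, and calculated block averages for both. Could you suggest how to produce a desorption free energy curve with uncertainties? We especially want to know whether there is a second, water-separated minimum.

A rushed fit could show you a minimum that does not exist. If you learn a Gaussian process kernel while pinning the noise to your block variances, any kernel mismatch, binning error or overlooked correlation has to be absorbed by the curve. Its length scale can collapse, producing dips that resemble hydration layers. The essential remedy is to let the data determine two noise levels along with the kernel.

Start by stacking the unbiased histogram free energies and the force-derived gradients into y. Differentiate k = w² exp[−(x−x′)²/(2ℓ²)] to fill their joint covariance K. Then use C = K + blockdiag(σf²I, σd²I) with a little jitter, where every histogram value shares the free parameter σf and every force shares σd.

Next, give ln ℓ, ln w, ln σf and ln σd wide normal priors based on your spacing and observed energies and forces. Leave ample room above the block errors, because the inferred noise will probably land there.

Each window has an arbitrary energy zero. Integrate these out with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H assigns histogram values to windows and is zero for forces. Your log target is ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors.

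Explore it with the No-U-Turn sampler, using four scattered starts, 500 warmup steps and 1,000 draws. Proceed once R̂ is under 1.01 and effective sample sizes exceed 200. Report the average curve, and obtain its covariance by adding the covariance of the conditional means to the average conditional covariance.

Before believing a second minimum, verify that ℓ has one mode and is not far below 0.05 nm. Refit with fewer windows and truncated runs, which should increase the uncertainty. This recipe has had little testing across materials, so also look for the dip in a well-sampled weighted histogram profile. Treat the band as somewhat optimistic, and remember that with sparse windows a zero prior mean pulls barriers down.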